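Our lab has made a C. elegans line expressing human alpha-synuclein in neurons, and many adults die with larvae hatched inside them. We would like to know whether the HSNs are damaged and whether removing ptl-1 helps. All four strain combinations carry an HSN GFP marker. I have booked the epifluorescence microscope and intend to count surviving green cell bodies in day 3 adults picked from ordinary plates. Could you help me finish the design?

Add the route of the proximal axon to your measurements, because a cell count misses neurons that are present but misshapen. In APOE4 worms, distorted routes become commoner during adulthood and follow bagging across genotypes. That evidence comes from a single laboratory, and your model needs its own validation.

Split each strain at mid-to-late L4. Give the imaging half FUdR, since internal larvae may deform the neuron and discarding bagged mothers loses the worst cases. Leave the rest fertile for bagging counts.

On day 3, photograph 80–100 animals per strain. A normal axon descends straight ventrally, or heads anteriorly and turns ventrally once. Working blind, record the fraction with an additional square turn, an unusual 45° stretch or a forward hook, and apply a chi-squared test.

Keep blebs, beads and absences in another tally, checking missing somas by differential interference contrast because ptl-1 deletion dims GFP and alters apparent soma size.

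Trust either tally only if it orders your strains roughly as bagging does. Finally, examine L4 and day 1 animals to establish onset.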